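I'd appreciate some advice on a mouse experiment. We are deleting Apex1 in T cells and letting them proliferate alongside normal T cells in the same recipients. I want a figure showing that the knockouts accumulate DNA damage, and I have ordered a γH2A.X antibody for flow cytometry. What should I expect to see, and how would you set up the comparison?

Expect your normal cells to be the brighter ones. Proliferation itself produces strong γH2A.X signaling, whereas Apex1 knockouts divide poorly and accumulate abasic sites, which leave the backbone unbroken until cut. That antibody alone could make them look healthier.

Compare intensities within each recipient and label that panel as replication and repair signaling. For your damage figure, sort both populations and assay abasic sites with an aldehyde-reactive probe, adding cleaved caspase-3 for apoptosis. Both should rise. Results elsewhere are mixed, so confirm the pattern in your first few mice.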